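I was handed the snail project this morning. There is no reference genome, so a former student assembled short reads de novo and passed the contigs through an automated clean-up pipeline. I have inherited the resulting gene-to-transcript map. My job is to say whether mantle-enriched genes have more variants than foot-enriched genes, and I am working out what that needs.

My map records what the software chose to keep, and it may have had a per-gene quota. Plain means would then shortchange whichever tissue's genes have more variants. So I will tally the whole map first and read the pipeline settings. If counts peter out gradually, everything stays. If they stack up at an abrupt maximum, I will interpret it as "that number or above", report its frequency for each tissue, and omit those genes from both means. I must note that this describes only the remaining genes and recovers nothing that was discarded.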